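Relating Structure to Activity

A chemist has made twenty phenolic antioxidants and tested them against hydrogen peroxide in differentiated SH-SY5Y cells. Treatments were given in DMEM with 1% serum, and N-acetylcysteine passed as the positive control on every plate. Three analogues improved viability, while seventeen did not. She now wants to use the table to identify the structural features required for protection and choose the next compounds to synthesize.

Such an analysis treats every negative as a property of the molecule. Some may belong to the medium, because low-serum DMEM can mask protection that Neurobasal reveals even on simultaneous dosing. N-acetylcysteine is effective in both and therefore cannot certify the seventeen negatives.

Rebuild the table before interpreting it. One day before exposure, transfer differentiated cells to phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27 and antibiotics, without serum. Maintain parallel DMEM cultures. Establish analogue toxicity and equally injurious peroxide doses in each, since peroxide hits harder in Neurobasal. Apply finely spaced analogue concentrations with peroxide for 24 hours, alongside 1 mM N-acetylcysteine and the medium-sensitive reference, 5 µM carnosic acid.

Measure WST-1 and LDH with cell-free controls. For each medium, tabulate 100 × (analogue with peroxide − peroxide alone) / (vehicle − peroxide alone) and its confidence interval. Test the analogue-by-medium interaction, and draw structural conclusions separately for each medium.

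Support for this effect comes from carnosic acid alone, so the paired plates must show whether it extends to this series.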